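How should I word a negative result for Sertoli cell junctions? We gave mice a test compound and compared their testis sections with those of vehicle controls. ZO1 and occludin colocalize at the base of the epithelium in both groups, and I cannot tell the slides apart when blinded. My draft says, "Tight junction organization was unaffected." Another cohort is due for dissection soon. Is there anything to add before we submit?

**Best answer:** Change it to "ZO1 and occludin remained near the basement membrane" until you have seen the junctions from the tubule surface. Imagine slicing through a net: the cut edge shows a row of dots whether or not the net is torn. Your slides could be hiding a severe defect.

Make whole mounts from the next cohort, washing between treatments. Tease fresh, decapsulated testes apart in PBS and give the tubules 5 minutes in 1 mg/ml collagenase at room temperature. Fix in PBS containing 1% paraformaldehyde and 2 mM CaCl₂ (5 hours, 4°C). Permeabilize in PBS with 0.25% Triton X-100 and 0.05% Tween 20 (25 minutes). Block in PBS with 5% BSA, 10% fetal bovine serum and 0.1% Tween 20 (1–2 hours). Apply anti-ZO1 overnight at 4°C and secondary antibody for 1–2 hours, then mount.

Take confocal stacks at several places per animal and project only the near wall. Vehicle tubules must show a connected mesh, or the preparation is suspect. Then see whether treated borders join up too. If they do, report continuous ZO1, which neither proves sealing nor excludes mild defects.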